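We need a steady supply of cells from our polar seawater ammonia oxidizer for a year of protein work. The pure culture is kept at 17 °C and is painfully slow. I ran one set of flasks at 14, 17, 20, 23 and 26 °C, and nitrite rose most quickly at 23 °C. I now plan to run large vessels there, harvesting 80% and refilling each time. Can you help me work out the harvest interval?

Your schedule needs a rate that survives repeated refilling, and those flasks cannot yet provide one. A polar strain may start fastest at 23 °C and then lose speed with every cycle, even after the second. Each refill permits only log2(1/0.2), or about 2.3, doublings.

Rehearse the process in small triplicate flasks at 20, 23 and 26 °C, with 17 °C as the control. Supply 1 mM ammonium and transfer 20% whenever nitrite reaches 600–700 µM, for at least three passages. Measure starting nitrite, calculate the exponential slope of ln(nitrite) against time, and let the donor flasks finish to obtain final nitrite.

Rule out any temperature where either measure keeps declining against the control, adding cycles if you are unsure. Choose the fastest of the remainder. With its stable rate μ, the harvest interval is about ln(5)/μ, plus any lag.

Meanwhile, produce cells at 17 °C. Expect months of testing, or about a year if you add very cold conditions. How common this decline is remains unknown, so 23 °C may still pass.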